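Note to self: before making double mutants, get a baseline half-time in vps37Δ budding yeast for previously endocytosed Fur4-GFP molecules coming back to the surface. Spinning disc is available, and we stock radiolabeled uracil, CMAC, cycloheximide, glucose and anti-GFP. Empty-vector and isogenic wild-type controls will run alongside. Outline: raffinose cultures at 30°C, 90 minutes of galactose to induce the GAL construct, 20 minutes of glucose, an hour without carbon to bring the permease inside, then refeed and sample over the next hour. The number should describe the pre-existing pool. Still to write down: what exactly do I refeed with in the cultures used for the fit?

Fur4-GFP begins as a galactose-induced transcript, so the first question is whether new protein could appear during refeeding and pass for recycled protein. Glucose shuts the promoter down rapidly, and twenty minutes of repression followed by another hour without inducer should leave little message. Those eighty minutes also allow most existing GFP to mature and most permease to clear the secretory pathway. Refeeding with glucose maintains repression, whereas galactose would restart synthesis and raffinose would give up active repression.

Would cycloheximide be useful insurance? It has little synthesis left to block, and it can alter the fate of the protein already made. Stopping translation raises intracellular amino acids, stimulates TORC1 and can promote ubiquitin-dependent removal of permeases from the surface. It also depletes free ubiquitin over time. The fitted half-time could then reflect the drug's effects on trafficking, and the wild type would not necessarily correct for that, since an ESCRT-I mutant may respond differently.

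Once inside, Fur4 can return, remain in endosomes or reach the vacuole, where GFP outlasts the permease. Losing Vps37 may change those proportions, so disappearance of internal fluorescence is not equivalent to return. The half-time belongs to the rise in surface signal toward its own plateau.

What could divert molecules on the way back, or remove them after arrival? Uracil itself promotes Fur4 downregulation, and ordinary complete medium or YPD would supply it. Radiolabeled uracil is the same substrate, so it has no place in the cultures being fitted. Even if the strain is an auxotroph, an hour without uracil is a smaller concern than triggering removal of the reporter. CMAC helps identify vacuoles but is unnecessary for timing surface recovery.

Glucose in water would introduce nitrogen starvation, another signal for permease turnover, so the rest of the medium should stay in place.

Refeed with 2% glucose in uracil-free synthetic medium, prewarmed to 30°C and containing the usual nitrogen source and other supplements, with no cycloheximide. Use the same medium for the mutant and both controls.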